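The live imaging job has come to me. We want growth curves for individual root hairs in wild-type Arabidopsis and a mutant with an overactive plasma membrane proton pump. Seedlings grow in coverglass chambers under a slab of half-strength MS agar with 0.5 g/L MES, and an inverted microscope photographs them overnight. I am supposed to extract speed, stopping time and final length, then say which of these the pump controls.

A quick run could have me claiming that the pump makes hairs stop early, when acid collecting in the slab is responsible. Nothing renews that agar, and 0.5 g/L MES cannot hold its pH against an activated pump. Mutant hairs can start faster and still finish shorter, whereas stronger buffer can leave them longer than wild type.

So I need both genotypes under two kinds of slab. One keeps our recipe. For a litre of the other, at 10 mM MES, I will dissolve 2.165 g MS salts, 10 g sucrose and 2.13 g MES monohydrate, subtracting any MES already in the salts. I will set pH 5.7 with KOH, make up the volume, add 8 g agar and autoclave. The extra KOH brings potassium, to which activated lines are sensitive, so I will match it in the weaker medium. Wild type under slabs from pH 5.7 to 5.0 will show the response to acid itself.

All recordings will start at three days old. I will follow about ten hairs per genotype on each medium until they stop, allowing eight to ten hours, and take stills for several hundred final lengths per group. Seedlings or chambers will be my replicates.

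Next I will subtract wild type from mutant within each medium and test the genotype-by-buffer interaction. A length deficit that is lost or inverted at 10 mM implicates the slab's acidity.

Spare seedlings will go onto weakly buffered plates with 0.006% bromocresol purple at pH 6.5, where yellowing near pH 5.2 confirms acid release. If even the stronger slabs acidify, I will raise MES and verify normal wild-type growth.

No best concentration is known, and the evidence covers just one pump, so my paired chambers must settle it here. I also cannot equate longer hairs with wall loosening, since pH may act through nutrient uptake.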